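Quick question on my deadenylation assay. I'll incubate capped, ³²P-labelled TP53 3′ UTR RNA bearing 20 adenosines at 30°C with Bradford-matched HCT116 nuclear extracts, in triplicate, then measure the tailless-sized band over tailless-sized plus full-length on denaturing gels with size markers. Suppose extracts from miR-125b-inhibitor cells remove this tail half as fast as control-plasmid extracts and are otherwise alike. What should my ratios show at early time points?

Your inhibitor ratios should be about half the control ratios at early times, after subtracting any time-zero signal. As a rough guide, with first-order conversion, 0.10 in the control would pair with 0.05, and 0.20 with 0.11.

That follows because product initially accumulates in proportion to the rate, and dividing by product plus full-length cancels loading differences. If shortening passes through a visible ladder of intermediates, the tailless band will lag and the earliest gap may exceed twofold, but the inhibitor curve should still take twice as long to reach a given ratio.

Could an endonuclease in the extract mimic your product? It would have to cut very near the start of the tail to give a fragment about 20 nucleotides shorter than full-length. Cuts elsewhere would run at other sizes against your markers, and general degradation is shared by the two extracts, so I wouldn't expect it to alter the comparison. Use the early rising part of the curves, because the ratios will converge as substrate runs out.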